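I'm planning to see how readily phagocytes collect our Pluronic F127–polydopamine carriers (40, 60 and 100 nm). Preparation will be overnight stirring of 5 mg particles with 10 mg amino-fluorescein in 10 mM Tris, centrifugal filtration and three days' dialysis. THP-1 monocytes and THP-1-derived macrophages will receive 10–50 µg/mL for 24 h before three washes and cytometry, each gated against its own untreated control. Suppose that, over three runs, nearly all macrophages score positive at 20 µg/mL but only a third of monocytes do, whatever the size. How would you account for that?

Let's start with the label. Tris is an amine and can compete with amino-fluorescein for polydopamine's quinones, while polydopamine quenches fluorescence and acidic endosomes dim fluorescein further. We may therefore miss lightly loaded cells. But both cell types receive the same particles, and macrophages generally have more acidic compartments and higher autofluorescence, so these losses are unlikely to create their advantage.

Could we be following free dye? Polydopamine adsorbs aromatics, and F127 can harbour them. However, filtration and three days' dialysis should remove most loosely held dye, and free amino-fluorescein is weakly fluorescent and poorly retained. It is unlikely to light up nearly every macrophage.

Then we have the plastic and washes. Polydopamine is sticky, and adherent macrophages sit among any deposited particles, while monocytes are washed in suspension. Yet F127 limits adhesion and aggregation, and dispersed particles this small move mainly by diffusion. Surface material would have to supply most of the signal to reverse our reading, which seems unlikely after 24 hours of uptake and three washes. Trypan blue quenching would check that.

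We can best account for the result by differentiation: THP-1 macrophages are larger, have more scavenger receptors and are more endocytically active, so they collect more carrier per cell. Negative monocytes may still hold amounts below the gate, so the percentages do not imply a threefold difference in mass. The macrophage advantage holds at all three sizes, but because their percentage is at its ceiling, we would need median fluorescence, corrected for particle brightness, to compare sizes.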